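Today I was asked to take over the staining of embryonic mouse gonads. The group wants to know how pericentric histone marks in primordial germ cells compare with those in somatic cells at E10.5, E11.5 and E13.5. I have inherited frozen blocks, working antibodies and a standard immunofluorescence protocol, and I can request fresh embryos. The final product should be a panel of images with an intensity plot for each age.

What would I believe if the germ cells went dark at E11.5? I would be tempted to call it reprogramming, especially with bright somatic cells alongside. Yet routine fixation can create that very pattern. H3K9me3 needs no extra help at E10.5, so a preparation artefact could pass for a developmental event.

I will therefore post-fix the washed sections for 30 minutes at 37 °C before blocking, using 4% paraformaldehyde and treating all ages alike. My instinct would have been to unmask the antigen, but more fixation is what keeps this signal, and cryosections stain without retrieval. Nobody has proved why, and the section evidence is slight, so I want a ten-minute, room-temperature slide for comparison.

I need OCT4 to identify the younger germ cells and TRA98 at E13.5. I must also request those fresh embryos now, because drying-down nuclear spreads cannot come from my blocks. I will compare nuclear and pericentric mean intensities at unchanged settings, and a mark goes into the plot as lost only if the spreads back up the post-fixed sections.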